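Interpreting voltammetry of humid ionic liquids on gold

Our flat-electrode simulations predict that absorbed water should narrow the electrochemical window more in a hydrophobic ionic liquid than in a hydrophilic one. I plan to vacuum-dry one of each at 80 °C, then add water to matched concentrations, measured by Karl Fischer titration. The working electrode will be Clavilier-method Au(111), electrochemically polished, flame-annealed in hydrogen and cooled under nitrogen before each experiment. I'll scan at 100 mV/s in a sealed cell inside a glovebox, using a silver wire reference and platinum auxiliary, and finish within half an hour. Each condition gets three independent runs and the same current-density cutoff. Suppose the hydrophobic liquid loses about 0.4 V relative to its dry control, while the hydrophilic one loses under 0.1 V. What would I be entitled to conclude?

Let's walk through what touches the liquid. The silver wire is only a quasi-reference, and water can shift its potential. But we are measuring a width, so a steady offset cancels. It would have to drift roughly 0.3 V within a scan to explain the contrast, which is unlikely.

Next we have the water itself. If the hydrophilic anion is tetrafluoroborate, it can hydrolyse, but we heat during drying, add water afterwards and measure promptly. Little acid should form, and it would tend to narrow that liquid's window, working against our result.

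Could the dry glovebox strip out the added water? We would need to lose most of it, selectively from the liquid that holds it more tightly, in a sealed cell within half an hour. That is implausible. Meanwhile, fresh annealing resets the gold, and each liquid has its own dry baseline.

So we can conclude that, at matched water content, water narrows the window on Au(111) by at least about 0.3 V more in this hydrophobic liquid, at our scan rate and cutoff. That supports the prediction for this pair. It is consistent with interfacial water enrichment, although voltammetry alone does not separate enrichment from greater water reactivity.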